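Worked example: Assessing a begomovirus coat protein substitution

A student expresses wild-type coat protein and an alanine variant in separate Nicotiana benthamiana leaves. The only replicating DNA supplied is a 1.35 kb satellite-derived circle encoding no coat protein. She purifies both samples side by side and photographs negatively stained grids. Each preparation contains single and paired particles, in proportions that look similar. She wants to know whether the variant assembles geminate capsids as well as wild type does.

The ordinary count of pairs and singles is appropriate here. Pair counts become misleading with full-length DNA, about 2.7 kb, because even a protein with a defective geminate interface can then form doubles. These are two distinct isometric shells, probably tethered by shared DNA, and they lack the straight, full-width junction of a geminate. The student's circle is half-length and fits within one shell, so that source of false pairs is absent. An interface-defective protein would be expected to give only singles.

She should code the images, count pairs (P) and singles (I) in randomly chosen fields, and calculate P/(P + I) for each preparation. Overlapping or unclear particles should be recorded separately. Wild-type begomovirus protein can be expected to make roughly two geminates for every three singles with this DNA, so numerous singles are no cause for concern. Her own control provides the benchmark.

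If the fractions agree across independent preparations, she can conclude that the substitution is tolerated for geminate assembly under these conditions.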